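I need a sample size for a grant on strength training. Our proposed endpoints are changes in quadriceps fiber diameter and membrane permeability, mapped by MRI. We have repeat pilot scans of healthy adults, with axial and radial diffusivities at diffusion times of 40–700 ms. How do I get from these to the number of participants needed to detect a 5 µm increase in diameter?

Your variance estimate depends on the diameter fits, so settle those first. Equating free diffusivity, D0, with axial diffusivity probably overshoots, depressing diameters and boosting permeability. Fit the random permeable barrier model freely to regional radial averages, and calculate the cohort ratio of D0 to mean axial diffusivity above 50 ms, probably about 0.9. Map with D0 fixed at that ratio times each participant's axial mean, bounding membrane time scale τ around the regional estimates. Check against random parameters, which also appear realistic. Then calculate power from between-scan diameter differences. Drop permeability, which chiefly reflects D0 and those bounds.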